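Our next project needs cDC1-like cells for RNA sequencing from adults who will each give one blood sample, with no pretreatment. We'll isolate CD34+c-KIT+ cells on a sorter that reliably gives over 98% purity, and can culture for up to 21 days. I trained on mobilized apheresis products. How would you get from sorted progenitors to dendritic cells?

With such rare cells people worry first about sort purity, but yours is ample. It's your training that I would question, since habits formed on one source of cells carry hidden assumptions about what keeps them dividing. Equally pure cells from elsewhere may need more help.

Without mobilization, blood progenitors can refuse to expand in cytokines and produce little on purely OP9 stroma. Your familiar routine could therefore consume a participant's only sample without yielding a library.

Put them directly onto human bone marrow mesenchymal stromal cells mixed with OP9-hDLL1, irradiated at 16 and 30 Gy respectively and plated a day earlier. Use 2,250 and 750 feeders per 1,000 progenitors, and refresh half the cytokine medium every six to seven days. Probably thanks to the human stroma, you may see about 100-fold expansion, tenfold beyond OP9/OP9-hDLL1, and a higher cDC1-like percentage. This hasn't held uniformly across labs, so compare both feeder mixes on spare volunteer blood, counting the population you'll sequence, before using any participant's sample.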